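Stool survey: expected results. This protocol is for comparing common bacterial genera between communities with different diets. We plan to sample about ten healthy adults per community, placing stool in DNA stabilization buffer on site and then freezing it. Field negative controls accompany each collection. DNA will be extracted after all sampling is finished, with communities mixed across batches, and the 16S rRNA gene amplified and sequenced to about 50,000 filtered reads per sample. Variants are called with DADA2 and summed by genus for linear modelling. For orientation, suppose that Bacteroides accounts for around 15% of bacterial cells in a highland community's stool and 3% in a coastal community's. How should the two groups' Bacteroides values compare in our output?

A Bacteroides cell leaving the gut meets oxygen and falling temperature, and it soon stops growing. It tolerates air for a while, and its DNA remains countable even if it dies. A long, warm wait could let facultative neighbours multiply and dilute its share, but here stabilization buffer arrives on site and halts growth and nuclease activity. Freezing then holds that state until extraction. To erase a fivefold difference, other bacteria would have to expand the highland total about fivefold with no matching change in coastal samples, which is implausible in promptly mixed specimens.

At extraction, the cell's Gram-negative envelope opens easily, while some tougher neighbours resist. Its several 16S gene copies then compete for primers with templates from organisms carrying more or fewer copies. Its share of reads therefore need not equal its share of cells, and a shift of roughly up to twofold would be unsurprising. However, standard primers amplify Bacteroides well, and it meets the same chemistry whichever community it came from, with batches mixed. The bias cancels imperfectly because the surrounding taxa differ, but it would need to favour coastal Bacteroides about fivefold relative to highland Bacteroides to remove the contrast. That is far more than ordinary differences between stool communities are likely to produce.

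Finally, 50,000 reads would give about 7,500 Bacteroides reads at 15% and 1,500 at 3%, before any such bias. Both are easily measured, and summing by genus reunites reads split among variants.

The output should therefore show Bacteroides clearly higher in the highland group, by roughly fivefold, with values in the neighbourhood of 15% and 3% of reads. On a log relative abundance scale, the community coefficient should be roughly 1.6 in natural logs, or 2.3 in log2. Individual adults will scatter widely and may overlap, and the direction and approximate ratio will be more dependable than the exact percentages.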